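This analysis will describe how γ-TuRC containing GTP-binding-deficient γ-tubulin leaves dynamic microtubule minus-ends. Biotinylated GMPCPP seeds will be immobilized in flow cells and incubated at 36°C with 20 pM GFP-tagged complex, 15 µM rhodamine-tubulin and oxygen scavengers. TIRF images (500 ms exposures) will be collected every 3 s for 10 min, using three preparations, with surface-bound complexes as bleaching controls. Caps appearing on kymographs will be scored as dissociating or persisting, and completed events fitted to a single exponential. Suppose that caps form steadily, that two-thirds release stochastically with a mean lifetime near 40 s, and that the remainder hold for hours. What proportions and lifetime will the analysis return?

The first concern is that a transient cap forming late may still be present when recording stops, and so be scored as persisting. With steady arrivals, the affected fraction is approximately the lifetime divided by the recording length, 40/600, or 7% of transient caps. This moves only four or five percentage points between classes. Serious distortion would require lifetimes of several minutes. Preferential loss of long events also shortens the fitted lifetime, but only by about 3 s.

Illumination both reports GFP and bleaches it, which could make stable caps appear to leave. Total exposure is at most 100 s, however, and a transient cap receives only about 7 s on average. Surface-bound complexes would reveal bleaching fast enough to matter, and renewed minus-end growth provides an independent sign of release.

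The oxygen scavengers, if based on glucose oxidase, also generate acid that could alter binding. Ten minutes in a fresh, buffered, sealed chamber should produce little drift.

The analysis should therefore return roughly 62% dissociating and 38% persisting, with a lifetime near 37 s, provided the fit allows for the shortest detectable event. This closely reflects the true behaviour, although persistence establishes only survival to the end of the movie, not for hours.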